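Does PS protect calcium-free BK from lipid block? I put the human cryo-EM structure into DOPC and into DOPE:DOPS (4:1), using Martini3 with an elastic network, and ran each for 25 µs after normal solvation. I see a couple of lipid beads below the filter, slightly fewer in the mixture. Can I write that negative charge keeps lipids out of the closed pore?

**Best answer:** Not yet. Two beads represent roughly eight heavy atoms, whereas block by tails involves around twenty or more. Your cavity is probably wet, although calcium-free BK usually dewets atomistically. Without that water, entry can rise sharply and the gap between membranes may close.

Run wet and dry versions of both bilayers. For the dry ones, delete cavity water and give water beads a spherical flat-bottomed restraint in GROMACS with radius −1.1 nm. The negative sign makes it repulsive. Set every water's reference coordinates to the centre of a pore-lining backbone ring, and adjust radius and stiffness until only the cavity empties. Use backbone restraints near 1 kJ/mol/nm² in all systems and check alignment.

Sample tens of microseconds each, preferably across independent builds. Count water, headgroups, tails and distinct lipids within 1 nm of the axis, from the innermost filter residue to 2 nm toward the cytoplasm.

Report both comparisons, tentatively calling wet an intermediate and dry fully closed, since supporting evidence is sparse. Any claim about charge also needs pure DOPE.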